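When a score responds to an incidental trait, a group with plenty of that trait seems to excel at whatever is being scored.

Consider a game with two buttons, where pressing the less valuable one is counted as exploration. After the payoffs are exchanged, that button is usually the former favourite. Players with stubborn habits keep pressing it, and are labelled explorers.

Or consider measuring how closely two proteins coincide in super-resolution pictures. Sparse molecules give speckled images, which probably lowers the correlation. A sample with more protein can thus appear better colocalised without any rearrangement.

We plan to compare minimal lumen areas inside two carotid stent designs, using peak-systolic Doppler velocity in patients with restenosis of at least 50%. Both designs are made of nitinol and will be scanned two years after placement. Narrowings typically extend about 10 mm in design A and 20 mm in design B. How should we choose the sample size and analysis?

The designs differ in a second quantity that may enter the score, and a larger sample only makes such a bias more convincing. The parts line up as follows.

- Velocity is the score, like button counts or correlation.
- Tightness is the target, like exploration or colocalisation.
- Length is the suspected contributor, like habit or abundance.

Design B could therefore be wrongly judged to leave a smaller lumen.

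In unstented internal carotid stenoses of at least 50%, longer lesions can give higher velocities at equal area, from about 7 mm. This has no known mechanism, isn't found consistently, and is not established in stents.

Run a pilot before fixing numbers. Measure each narrowing's total length by angiography and its area by intravascular ultrasound, covering a range of lengths in both designs. Fit velocity against length divided by area with fresh coefficients, and test on held-out patients whether this improves area estimates. If so, record length in everyone, analyse the adjusted areas, and calculate sample size from their variability.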